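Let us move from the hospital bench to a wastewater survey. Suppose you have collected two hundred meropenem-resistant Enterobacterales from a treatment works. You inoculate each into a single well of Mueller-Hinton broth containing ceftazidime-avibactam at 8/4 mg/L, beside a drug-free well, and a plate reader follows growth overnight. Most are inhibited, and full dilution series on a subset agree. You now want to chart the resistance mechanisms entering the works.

You might label every flat curve "no metallo-β-lactamase", since avibactam cannot inhibit that class. But these enzymes run on zinc, and your broth may offer only around 0.02 mM. Some true producers apparently need more to withstand the drug. Your dilution series used the same medium, so it inherits the same blind spot.

What matters most is to run PCR for NDM, VIM and IMP on the whole set, whether they grew or not. Build the class B portion of your chart from that. For each species, divide the inhibited carriers by all carriers to find the fraction your screen missed. It could be zero or roughly one in four, so measure your own.

Next, ask whether those inhibited carriers make working enzyme. Use the EDTA-modified carbapenem inactivation method, in which a carbapenemase-positive isolate gains at least 5 mm of zone with EDTA if a metalloenzyme is responsible. A second, serine carbapenemase can obscure that gain. Sequence inactive carriers to look for broken genes. Only for active ones should you suspect zinc, and since that explanation rests on few isolates, check it with replicate wells with and without 0.07–0.17 mM added zinc sulfate.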